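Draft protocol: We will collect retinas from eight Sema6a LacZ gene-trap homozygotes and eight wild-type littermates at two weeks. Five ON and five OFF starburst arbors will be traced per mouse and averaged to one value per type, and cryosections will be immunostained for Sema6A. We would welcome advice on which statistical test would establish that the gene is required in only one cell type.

Comments: Most reviewers would ask about treating cells as independent replicates, but your averaging within mice deals with that.

My concern is that the analysis equates an insertion with an absence. A silenced system often keeps some output, and a response that saturates early can make that output look complete. Yeast that strongly secrete a protein can give full-strength blot staining without their inducer, probably for this reason.

Here the output would come from splicing past the cassette, and the easily satisfied response would be OFF arbor growth. A genotype-by-cell-type interaction could thus be highly significant while your conclusion was wrong. This trap, severe as it is in ON cells, apparently retains enough function to spare OFF cells, although both types need Sema6a. No statistical test can repair that, so please revise as follows.

1. Generate a germline deletion by mating floxed males to Sox2-Cre females, then backcross to remove Cre and match backgrounds.
2. Intercross for about 40 pups, which should usually yield at least six nulls and six wild types, and verify protein loss by western blot.
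3. Estimate the deletion's effect in each cell type, with confidence intervals, keeping heterozygotes separate. Expect both to shrink, ON more than OFF.
4. Before describing OFF cells as lacking Sema6A, image whole cells with a tagged allele across development, since cryosections can miss the protein.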